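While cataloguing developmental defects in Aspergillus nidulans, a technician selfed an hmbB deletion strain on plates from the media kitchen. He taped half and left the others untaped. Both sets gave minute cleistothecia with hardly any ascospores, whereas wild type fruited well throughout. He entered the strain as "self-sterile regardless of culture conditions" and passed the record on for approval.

The entry goes too far, because his two conditions probably lie on either side of what this mutant needs. Tape appears to restrict oxygen too much, and an ordinary untaped plate too little. The missing condition is a 9 cm dish filled with 40–45 mL of agar and left untaped, where some hmbB cleistothecia can grow to about 200 µm and contain tens of thousands of ascospores.

He should repeat all three conditions together on complete medium, in darkness at 37 °C, with a veA-matched control. That also tests the recommendation, which rests on little evidence and no direct oxygen readings.

Sampling matters too. Normal-sized bodies are uncommon and sit at the free colony edge, so a central sample would miss them. He should record each size class and its frequency, counting spores from ten or more individually crushed bodies at two, four and six weeks. Filling takes four to six weeks, during which already poor viability dwindles away. The revised record should give agar volume, closure, age and sampling position.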